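High viability seems to say that a thawed cartilage microtissue is unharmed. Yet a sphere half a millimetre wide could lose its outer 10 µm and remain 88% alive. The dead layer, which imaging locates, is precisely the surface that must later fuse with its neighbours.

Normal transcript levels can equally seem to say that extra thiamin genes in Arabidopsis are silent. They may be active, with the plant's own copies probably reduced in compensation. Primers specific to the added genes reveal their contribution. Both errors come from counting the relevant part together with something that behaves differently.

Try this exercise.

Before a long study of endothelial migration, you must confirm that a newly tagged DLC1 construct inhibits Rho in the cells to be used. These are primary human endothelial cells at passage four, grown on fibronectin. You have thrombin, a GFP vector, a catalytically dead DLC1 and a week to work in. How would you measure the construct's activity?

The solution starts by asking how much of the sample the protein will affect. If it works in a narrow zone, a measurement of everything will mostly describe places that it leaves alone. The basal membrane is our thin shell, and the cell above is the unaffected core. A bulk assay would understate inhibition, and you might discard a sound construct. Unlike the two sets of plant transcripts, these pools contain the same molecule, so they must be distinguished by location.

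DLC1 can stop thrombin from activating basal Rho in endothelial cells and still leave total RhoA-GTP intact. Therefore, express each construct with dT-2xrGBD, which gathers wherever endogenous Rho is active. Follow it by total internal reflection fluorescence (TIRF) at a fixed angle, for 3 minutes before stimulation and 12 after. Express background-corrected intensity relative to each cell's starting mean. Pass the construct if its trace stays flat while both controls rise, in three independent experiments.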